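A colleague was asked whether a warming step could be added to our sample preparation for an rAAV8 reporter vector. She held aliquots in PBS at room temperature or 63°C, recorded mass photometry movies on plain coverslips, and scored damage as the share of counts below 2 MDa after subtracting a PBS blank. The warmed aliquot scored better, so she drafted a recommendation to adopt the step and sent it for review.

Blank subtraction is the customary correction, but it misses any background that needs capsids to be present. Unheated rAAV8 repeatedly touches and leaves bare glass, which appears to generate broad low-mass counts. Above roughly 60°C the capsids stick and this background fades, so her score could improve even as the vector deteriorates.

The recommendation should wait until she replots both aliquots with negative masses included. Using mirrored capsid windows, she should calculate U = unbinding/(binding + unbinding). If counts from 0 to 2 MDa and from −2 to 0 MDa both fall with U, the improvement probably reflects adhesion. Subtracting the unheated aliquot is invalid, and the negative side is no quantitative correction either.

The decision needs direct evidence of damage. She should look for species slower than capsids by sedimentation velocity at 230 and 260 nm, and measure with and without nuclease to reveal free or tethered genomes. She should also check how much absorbance a low-speed spin removes, because large aggregates can go uncounted in the movies.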